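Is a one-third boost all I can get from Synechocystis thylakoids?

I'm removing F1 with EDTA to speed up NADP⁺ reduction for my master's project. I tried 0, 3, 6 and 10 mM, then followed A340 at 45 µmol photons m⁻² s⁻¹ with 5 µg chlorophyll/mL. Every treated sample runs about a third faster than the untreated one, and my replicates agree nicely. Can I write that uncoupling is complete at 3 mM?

Those data can't tell you that. EDTA takes off phycobilisomes as well as F1, so raising the dose eases proton backpressure while costing you light capture. At your intensity the effects offset each other, producing a false plateau. Matching chlorophyll won't catch this, since phycobilisomes contain none.

The fix is to strip hard and put the antennae back, which should roughly double your untreated rate.

Wash your 10 mM sample twice in buffer with 10 mM MgCl₂ instead of EDTA. Per milliliter, mix membranes containing 5 µg chlorophyll with purified phycobilisomes supplying about 18 µg phycocyanin and 9 µg allophycocyanin. Do likewise for untreated membranes. After 20 minutes in the dark at room temperature, pellet, resuspend and assay. Repeat with more phycobilisomes until the rate stops climbing.

For benchmarks, run the reconstituted, untreated membranes with 2 mM ADP, with and without 5 µM FCCP. Good stripping should get you near the FCCP rate. Blot for both F1 and phycobiliproteins too. Whether 3 mM would suffice is unsettled, so reconstitute that sample and check it the same way.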